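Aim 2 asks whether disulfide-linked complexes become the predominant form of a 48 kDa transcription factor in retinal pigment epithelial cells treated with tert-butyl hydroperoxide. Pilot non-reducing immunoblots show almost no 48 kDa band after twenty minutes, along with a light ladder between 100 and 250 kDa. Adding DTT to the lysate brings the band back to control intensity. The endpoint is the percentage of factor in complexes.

We will measure the endpoint on diagonal gels, reducing the protein only after it has been separated. The nearly empty 48 kDa position could still hold most of the factor in an oxidized form that the antibody misses. Both that form and true complexes would reappear in DTT-treated lysate, so the pilot cannot establish proportions.

Cells will receive 100 mM N-ethylmaleimide for five minutes before lysis. Non-reducing lanes containing lysate and ladder will be cut out, heated in DTT, rerun across second gels under reducing buffer, and immunoblotted. Reduction will start at 500 mM, 65 °C and 15 minutes, with DTT titrated until signal stops rising.

The endpoint is 100 × C/(C + D), where D is the unsaturated 48 kDa signal on the diagonal and C is the summed off-diagonal signal at that height. We will call complexes predominant only if C clearly exceeds D, noting that poor gel entry can undercount large species. Hidden monomer has limited precedent, so we will test for it by comparing this percentage with monomer loss on parallel direct blots.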